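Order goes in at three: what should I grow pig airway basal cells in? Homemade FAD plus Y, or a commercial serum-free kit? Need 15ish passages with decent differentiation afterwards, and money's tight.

Go with homemade FAD plus Y. It's the best cheap bet for 15 passages, and pig cells don't need feeders in it, though expect mixed morphologies until P10 to P13.

For the order, you need:

- The base is three parts DMEM to one part F-12, with 10% FBS and 2 mM glutamine.
- The supplements are 24 µg/mL adenine, 0.4 µg/mL hydrocortisone, 5 µg/mL each of insulin and transferrin, 0.13 µg/mL triiodothyronine, 10 ng/mL EGF and 10 µM Y-27632.
- Add collagen I for coating, and a separate ALI differentiation medium.

Expand at 2% oxygen from the start if you can borrow a tri-gas incubator, then differentiate at ambient oxygen with Y still present, so order extra. Cells expanded feeder-free at ambient oxygen look healthy but usually detach at ALI by about P30. Whether that starts by P15 is unknown.

The fallbacks are irradiated or mitomycin-treated 3T3-J2 feeders, or a serum-free medium such as BEGM with Y-27632 plus 1 µM each of A83-01 and DMH-1 on coated flasks. Pilot either first. PneumaCult-Ex Plus is convenient for shorter runs, but I wouldn't count on any kit reaching P15 with just Y added.

Fifteen passages is ambitious either way, so freeze plenty at P2 or P3 and check cilia and barrier resistance after three weeks at ALI at P5, P10 and P15.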